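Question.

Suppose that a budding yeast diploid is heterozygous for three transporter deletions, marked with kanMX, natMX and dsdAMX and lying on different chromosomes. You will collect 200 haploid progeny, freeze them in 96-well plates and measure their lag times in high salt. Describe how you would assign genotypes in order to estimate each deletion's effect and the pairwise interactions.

Model answer. Linkage might seem a threat to recovering all eight classes, but loci on different chromosomes assort independently.

The real decision is whether to observe each allele directly or accept a phenotype as evidence of it. Phenotypic tests differ in accuracy, and errors in individuals can leave the totals looking normal. Scored on plates, these progeny could show anything from 43% to 57% carriers and still fit 1:1 segregation. Meanwhile a random, symmetric error rate e would multiply a locus's effect and interactions by about 1 − 2e, making that transporter seem less important than it is.

Which marker needs care has to be known from experience. On sparse evidence, and for no identified reason, D-serine scoring of dsdAMX can go wrong much more often than antibiotic scoring, even when control strains behave.

I would therefore score kanMX and natMX on plates and spot-check them by PCR in about 30 strains across the classes. I would type dsdAMX by PCR in all 200 frozen stocks, using a shared flanking primer with cassette and native-gene primers that give distinguishable products. Both parents and a no-template control would be included. Failed reactions would be repeated, and unresolved genotypes entered as missing.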